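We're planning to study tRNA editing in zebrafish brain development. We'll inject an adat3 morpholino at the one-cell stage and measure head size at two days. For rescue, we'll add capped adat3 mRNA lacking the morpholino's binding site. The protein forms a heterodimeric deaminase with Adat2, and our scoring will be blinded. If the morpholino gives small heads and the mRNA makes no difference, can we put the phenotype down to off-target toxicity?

Not from that result. Your injection replaces one piece of a complex while leaving the amount of the other piece up to the embryo. When proteins rely on each other for stability, an unmatched excess can be wasted. In mouse cortex, ADAT3 needs co-expressed ADAT2 to rescue its own knockdown, probably for this reason. Fish embryos may have enough free Adat2, so this is only a suspicion in your system. If they don't, you would dismiss a genuine requirement for the gene as toxicity.

Add a group receiving both adat3 and adat2 mRNAs, although the morpholino is aimed only at the first. Compare it with each mRNA separately, morpholino alone and control embryos, and inject the pair without morpholino too. Titrate adat3 with adat2 present. You can also express fish Adat3 with and without Adat2 and compare soluble with total protein. If partner supply is the obstacle, the pair should restore head size where neither message does. Until you have tested that, leave the off-target question open.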